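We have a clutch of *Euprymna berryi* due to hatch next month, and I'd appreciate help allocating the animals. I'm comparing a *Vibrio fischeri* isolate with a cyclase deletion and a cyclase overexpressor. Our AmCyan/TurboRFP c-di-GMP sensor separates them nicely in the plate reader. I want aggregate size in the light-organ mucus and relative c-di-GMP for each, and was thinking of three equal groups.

Plan six groups. Give three the sensor strains, and give three larger groups the same strains marked only with constitutive GFP. Keep inocula equal and image everything at about three hours. Your size and count results must come entirely from the GFP groups, with aggregate-free squid retained.

The reason is your overexpressor. It will drive the sensor hardest, and a strongly induced sensor can leave a good aggregator in small, scattered groups. A plate reader would not reveal that. How widely this happens is unknown, so test your own strains.

Starting with the overexpressor, ask whether both versions give similar aggregate areas, numbers and compactness. Passing with the parent isolate clears only that isolate. If versions differ, use constitutive mCherry to identify the odd one out.

For strains that pass, draw outlines in AmCyan, subtract each channel's background, and divide TurboRFP by AmCyan. For those that fail, state that c-di-GMP could not be determined reliably in the animal, and offer culture and inoculation-seawater readings as indirect support.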